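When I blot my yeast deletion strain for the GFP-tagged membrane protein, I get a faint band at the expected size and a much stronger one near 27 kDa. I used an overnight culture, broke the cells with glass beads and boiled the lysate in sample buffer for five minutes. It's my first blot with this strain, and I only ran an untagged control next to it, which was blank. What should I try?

Try log-phase cells and skip the boiling. The 27 kDa band is almost certainly free GFP, which resists vacuolar proteases and persists after the attached protein is degraded. Overnight growth sends many membrane proteins to the vacuole, while boiling can aggregate the full-length protein and weaken its band. Your blank control shows that both bands come from the tag.

1. Dilute the overnight culture to an OD600 of about 0.1 to 0.2 and harvest at 0.6 to 0.8. Grow a wild-type strain with the same tag alongside, because you need it to judge whether the deletion matters.

2. Prevent proteolysis during lysis, since bead beating releases vacuolar proteases. Add TCA to 10% to about 5 OD units of cells, leave on ice for 15 minutes, pellet, wash with cold acetone and dry briefly. Bead beat in 100 µL of SDS sample buffer containing 6 M urea. If it turns yellow, add a little Tris base until it is blue.

3. Warm the samples at 37 °C for 15 to 30 minutes. Boil one aliquot for comparison, and transfer the stacking gel too, so that you can see any aggregates.

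4. Run log-phase and overnight samples from both tagged strains, with your untagged control and a loading control such as Pgk1. Less free GFP in log phase points to culture age, while improvement in the overnight sample with TCA points to cleavage during lysis.

5. Look at the live cells before harvesting. GFP inside the vacuole is the quickest sign that degradation happens before lysis.

If free GFP stays high only in the deletion strain, you may have a real sorting or stability phenotype. Deleting PEP4 should restore the full-length band if the vacuole is responsible. If it stays high in both strains, this may be normal turnover, or the tag may destabilise the protein, so try tagging the other end.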